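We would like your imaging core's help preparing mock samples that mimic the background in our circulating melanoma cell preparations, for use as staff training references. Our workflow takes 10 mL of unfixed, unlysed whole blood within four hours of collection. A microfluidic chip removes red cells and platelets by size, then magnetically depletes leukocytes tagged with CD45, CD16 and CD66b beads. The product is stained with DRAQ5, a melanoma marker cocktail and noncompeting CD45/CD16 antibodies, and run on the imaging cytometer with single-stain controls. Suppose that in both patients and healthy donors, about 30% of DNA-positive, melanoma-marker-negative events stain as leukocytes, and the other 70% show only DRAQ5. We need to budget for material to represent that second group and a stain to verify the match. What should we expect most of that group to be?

Because healthy donors show the same group, melanoma cells that have lost their markers cannot explain most of it. The source must be ordinary blood or something the processing does to it. Mature red cells and platelets have no nuclei, and your single-stain controls should expose spillover masquerading as DRAQ5.

Could these be intact leukocytes that stain poorly? Your antibodies do not compete with the beads, CD16 helps reveal neutrophils with dim CD45, and four hours allows little time for wholesale antigen loss. Erythroblasts and endothelial cells would fit the staining, and depletion would enrich them. They remain possible, especially erythroblasts, but both are very scarce in healthy adult blood.

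Leukocytes, by contrast, enter the chip at roughly fifty million per sample. Even without a lysis step, some unfixed cells will rupture during storage, bead mixing or flow. A released nucleus keeps its DNA but loses the surface that carries CD45, CD16 and CD66b. At several micrometres across, it can be sorted with the nucleated cells, then pass the magnet because it has no beads, and finally stain with DRAQ5 alone. If just one leukocyte in ten thousand did this, you would have five thousand such events. With intact leukocytes removed so efficiently, trivial damage could supply most of the background.

That would matter for your references. A mock made with intact marker-negative cells would teach staff to expect a rim of cytoplasm and a clear brightfield outline, whereas the real objects would be smaller, fainter and almost entirely filled by the DNA signal.

I would therefore expect mostly bare leukocyte nuclei, with moderate confidence, since negative staining cannot establish identity. Budget for nuclei isolated from donor leukocytes and for a lamin B antibody, used without permeabilisation so that it can reach damaged, exposed nuclei but not those inside intact cells. Before preparing a large batch, try it on one real donor product alongside CD235a, which would reveal whether erythroblasts are more common than I expect.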